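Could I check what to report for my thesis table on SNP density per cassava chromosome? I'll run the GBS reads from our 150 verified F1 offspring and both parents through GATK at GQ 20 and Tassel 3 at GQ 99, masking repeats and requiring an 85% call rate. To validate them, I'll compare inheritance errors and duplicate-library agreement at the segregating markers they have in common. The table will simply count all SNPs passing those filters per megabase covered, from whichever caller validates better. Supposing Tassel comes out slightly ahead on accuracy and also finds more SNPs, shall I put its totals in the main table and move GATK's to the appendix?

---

Does the validation test what the table counts? It tests segregating markers that both callers found. Those are probably the easiest sites. The table counts everything that passes, and Tassel's surplus lies outside the shared set. A small win on accuracy says little about that surplus.

Could the filters protect it anyway? Verified parentage removes my worry about stray offspring. The call rate removes patchy sites. But GQ is calculated differently by the two programs, so I can't treat 99 as stricter than 20. It also scores a genotype, which is different from showing that a site truly varies.

What could slip through? Cassava has an ancient genome duplication, and repeat masking leaves many duplicated genes in place. Reads from one copy can land on its relative, especially with Tassel's short tags. Nearly every plant then looks heterozygous, and duplicate libraries agree. Errors also get more chances as plants are added. One or two false heterozygotes among 152 plants can turn an invariant site into a SNP with an excellent call rate. GATK can also count sites where the whole family simply differs from the reference.

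Can I tell these apart from real segregating SNPs? Mostly, yes. A heterozygous parent passes each allele to about half its offspring. Minor allele frequencies should therefore cluster near 0.25 or 0.5, with genotype ratios of 1:1 or 1:2:1. Rare alleles and universal heterozygosity don't fit.

So I would not promote Tassel's totals on that result. I see a substantial risk that they are inflated, though I can't say by how much. First screen each caller's full set for segregation consistent with the parents, allowing modest distortion. Then report segregating SNPs per megabase covered for both callers in the main table, and put the raw totals in the appendix. The ranking may reverse.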